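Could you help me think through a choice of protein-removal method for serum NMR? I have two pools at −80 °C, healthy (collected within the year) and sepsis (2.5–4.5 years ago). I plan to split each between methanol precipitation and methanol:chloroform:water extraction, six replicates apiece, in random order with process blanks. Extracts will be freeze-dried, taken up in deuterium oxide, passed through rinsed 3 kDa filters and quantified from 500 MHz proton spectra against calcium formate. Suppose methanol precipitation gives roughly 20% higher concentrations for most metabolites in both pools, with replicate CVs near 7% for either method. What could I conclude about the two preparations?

You could conclude that methanol precipitation recovers about 20% more of most measured metabolites in this workflow, with similar repeatability, in both pools. As it is also simpler and avoids chloroform, it would be the sensible choice for profiling polar metabolites.

With six replicates and CVs near 7%, the standard error of the difference between methods is roughly 4%. A 20% gap is therefore well beyond preparation noise, and you would have seen it twice. Random order guards against drift, the blanks reveal contamination, and both methods share the drying, filtration and quantification steps.

The sepsis pool's longer storage could have shifted some concentrations, but each method comparison uses portions of the same pool, so any such change is already present in both arms. To mislead you, storage would have to create an advantage for one extraction, and the same advantage appears in the recently collected serum. Storage age would matter for a comparison of sepsis with health, but it does not alter your choice of preparation.

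Report the methanol-to-chloroform-method ratio for each metabolite within each pool, with its confidence interval, and describe it as relative recovery. That will also identify any compounds that depart from the general pattern. I would adopt methanol precipitation unless you also want the lipid fraction that the two-phase extraction provides.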